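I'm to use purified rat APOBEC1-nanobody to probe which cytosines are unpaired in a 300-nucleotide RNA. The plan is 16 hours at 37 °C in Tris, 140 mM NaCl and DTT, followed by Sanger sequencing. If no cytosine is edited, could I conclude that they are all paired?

One ingredient vastly outnumbers the reactants and is never varied. At such excess, feeble interactions can slow a process. Sorbitol, added merely to set osmolarity, slows the contractions of isolated lymph vessels. Here salt could silence the enzyme, perhaps by weakening RNA binding, and exposed bases would look paired.

So I couldn't conclude that. This fusion can edit about 25% overnight in low salt, yet show nothing at 75 mM NaCl or at 25 °C. Cold saline is useful as a reversible pause, but I'll edit at 37 °C in about 20 mM NaCl, counting the stock's salt and remembering that the RNA may fold differently there. Labs' results are mixed, so I'll first test a known substrate at 20, 50, 75 and 150 mM.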